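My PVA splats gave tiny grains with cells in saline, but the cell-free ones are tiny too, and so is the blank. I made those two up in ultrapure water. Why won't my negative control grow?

Your negative control most likely won't grow because it has no salt. Ultrapure water freezes almost completely, leaving very little liquid between the grains, so recrystallization can be slow enough to mimic inhibition. Saline leaves brine channels through which water moves readily from small grains to large ones.

Remake the blank and cell-free PVA in exactly the saline you used for the cells. Anneal at −8 °C for 30 minutes, photographing at the start and end, with three wafers each of:

- Saline alone, which should coarsen obviously.
- PVA in saline, which should stay fine grained at around 1 mg/mL for typical grades.
- Cells in saline, to show any effect of the cells themselves.
- Cells with PVA in saline, since your original result can't be interpreted without a working blank.

Run the saline blank first. If it also stays tiny, the wafer may be too cold, so check the stage with a thermocouple and try −6 °C. If the temperature is right, suspect PVA carryover, since very little is needed to inhibit growth. Use fresh saline, new coverslips and a new dispensing needle or tip, and always splat blanks before PVA.

If you need a salt-free comparison, use a sucrose sandwich assay, where concentrated sugar provides the liquid phase.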